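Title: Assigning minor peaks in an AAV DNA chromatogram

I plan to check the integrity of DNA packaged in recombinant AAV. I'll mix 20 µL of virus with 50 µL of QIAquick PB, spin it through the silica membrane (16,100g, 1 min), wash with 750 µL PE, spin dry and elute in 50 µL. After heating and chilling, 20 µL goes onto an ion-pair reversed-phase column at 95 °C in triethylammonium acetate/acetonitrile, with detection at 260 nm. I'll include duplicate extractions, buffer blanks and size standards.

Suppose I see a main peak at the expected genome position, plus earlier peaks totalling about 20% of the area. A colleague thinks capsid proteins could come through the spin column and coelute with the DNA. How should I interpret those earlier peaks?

If I called these peaks shorter DNA and was wrong despite good controls, the cause would have to be something reproducible that comes only with the virus. Capsid protein fits that description, since blanks and standards lack it and duplicates would share it.

Could there be enough, though? PB's guanidinium denatures proteins, which mostly pass through while DNA binds, and the wash removes more. Protein also absorbs weakly at 260 nm, roughly twenty to thirty times less per unit mass than DNA. A full particle contains roughly three to five times as much protein as DNA, so nearly all of its protein would have to reach the detector to approach 20% of the area. Even with a severalfold excess of empty capsids, a few percent of carry-through would contribute only a percent or two. That makes protein an unlikely explanation.

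I also wonder whether heating could create fragments. Some depurination will occur at 95 °C, but strand breakage over minutes near neutral pH should be limited. Random breaks would produce a low smear instead of distinct peaks, and standards of comparable length would show similar damage.

I would therefore read reproducible earlier peaks that are absent from the blanks as shorter DNA species, most likely truncated genomes or other packaged fragments, and estimate their lengths from the standards. They represent about 20% of recovered DNA by mass and a larger share by molecule count. Retention alone won't distinguish vector sequence from host or plasmid DNA, and calling them encapsidated assumes that free DNA was removed from the preparation, but I see no reason to assign them to capsid protein.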